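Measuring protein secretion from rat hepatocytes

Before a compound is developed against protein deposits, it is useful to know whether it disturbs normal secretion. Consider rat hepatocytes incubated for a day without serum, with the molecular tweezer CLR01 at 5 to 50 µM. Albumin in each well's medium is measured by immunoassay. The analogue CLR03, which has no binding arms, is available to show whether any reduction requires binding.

Find the control's tolerated range before pairing doses. In serum-free human fibroblasts, CLR03 can depress 24-hour MTT viability above 16.7 µM, while CLR01 is tolerated at 50 µM. Injured control hepatocytes would secrete less albumin, making a specific effect seem nonspecific. Because the fibroblast evidence is slight, titrate both compounds in hepatocytes under assay conditions, using MTT and nuclear counts. Give each its own ceiling, such as the highest dose preserving 90% of vehicle values. Pair concentrations only where both pass. Compare higher tolerated CLR01 doses with vehicle, stating that binding dependence there is untested.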